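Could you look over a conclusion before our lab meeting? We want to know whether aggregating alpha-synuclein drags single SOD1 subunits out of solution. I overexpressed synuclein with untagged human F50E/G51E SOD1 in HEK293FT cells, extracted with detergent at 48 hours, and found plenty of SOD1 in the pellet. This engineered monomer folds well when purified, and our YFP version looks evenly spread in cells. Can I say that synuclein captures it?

You would be crediting synuclein with something this monomer does unaided. After 48 hours of overexpression in these cells, untagged F50E/G51E is about as insoluble as the ALS mutant A4V. Neither good folding in a tube nor diffuse fluorescence predicts detergent solubility.

Express it without synuclein, matching expression level, harvest time and detergent. Divide pellet signal by supernatant signal, and do likewise for wild-type and A4V SOD1. Appearance in the pellet is a usable readout only if the monomer's own ratio is near wild type. Hold the claim for now.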